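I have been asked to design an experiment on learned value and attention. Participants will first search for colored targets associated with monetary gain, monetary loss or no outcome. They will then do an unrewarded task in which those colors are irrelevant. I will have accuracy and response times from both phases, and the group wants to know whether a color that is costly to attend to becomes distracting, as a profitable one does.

The decisive step is to charge for correct responses to the loss color while making errors and timeouts worth zero for every color. Correct gain responses get +10¢ with 80% probability and −10¢ with 20%. Loss gets the opposite, and neutral gets zero.

I can check this by subtracting the expected payoff when missed from the expected payoff when correct. That gives +6¢ for gain, zero for neutral and −6¢ for loss. The obvious way to sustain effort, a larger charge for misses, would turn that last number positive and reinforce the very attention I want to make costly. It is also unnecessary, since people generally go on responding.

I'll use a $10 opening balance, 600 trials, counterbalanced colors and an 800 ms deadline, explaining only that they may gain or lose money. During piloting, I'll examine accuracy and timeouts for each color in each block.

Next, I need equal learning opportunities. The program will track correct responses and always serve the color that is furthest behind, choosing randomly among ties. Totals will stay within one of each other. I should budget for about a fifth more loss trials than gain trials, and almost no net winnings.

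The test will have a shape-defined target with a gain, loss, neutral or no trained color as distractor. Neutral is my baseline, because any former target can capture attention. I'll establish gain capture, compare gain directly with loss, and compute a Bayes factor for loss against neutral. Effects are small, so I'd treat 45 participants as marginal.

Last, I'll ask why they won or lost, classify any reference to color as awareness, and test its interaction with distractor condition. About half should be aware. Purposeful withholding predicts loss capture, particularly in that half. Finding neither capture nor interaction counts against it, though not conclusively.

My conclusions will cover small monetary losses only and leave suppression open. That miss penalties explain loss capture is still an inference, which I could check by randomizing people to both schedules.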